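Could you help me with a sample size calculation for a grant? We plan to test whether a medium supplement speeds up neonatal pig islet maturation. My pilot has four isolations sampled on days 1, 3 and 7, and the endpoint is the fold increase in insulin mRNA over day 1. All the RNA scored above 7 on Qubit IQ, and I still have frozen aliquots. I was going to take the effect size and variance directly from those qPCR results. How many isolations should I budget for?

Your baseline needs checking before it can support a budget. Day 1 RNA from these islets tends to have an RNA integrity number (RIN) around 3, with wide scatter, probably owing to acinar RNase. That can distort both your effect size and your variance, and IQ may not reveal it.

1. Measure RIN on the aliquots by Bioanalyzer or TapeStation. Without either, look for crisp, unsmeared 28S and 18S bands on a denaturing gel.
2. Set RIN beside IQ and raw reference Ct at equal input. Evidence on IQ is sparse, and this shows whether it misses poor samples in your hands. A lag of d cycles means (1 + E)^d times less template, where E is fractional efficiency.
3. Remove samples under RIN 5, be wary up to 7, and require comparable integrity across days. Normalization cannot be trusted to rescue the rest.
4. If day 1 fails, redefine the endpoint as the change from day 3 to day 7.
5. Calculate sample size from the retained ΔΔCt variance and the smallest supplement effect worth detecting. Include RIN by day and exclusions in the application.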